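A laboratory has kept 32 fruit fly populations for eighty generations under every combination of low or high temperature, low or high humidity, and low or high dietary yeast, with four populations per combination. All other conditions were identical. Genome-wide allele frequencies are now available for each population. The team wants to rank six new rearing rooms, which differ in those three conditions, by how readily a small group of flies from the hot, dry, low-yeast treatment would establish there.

Allele frequencies from few populations reveal each variable's own effect poorly when the variables change together.

**When does this alter the analysis?** If correlated variables probably include the drivers, separate latent factor mixed models can outrank a noisy joint fit.

**Does it apply to these flies?** No. Every combination is equally replicated, so the three conditions are uncorrelated.

**What should the team do?** Fit all three standardized variables jointly, as usual, obtaining effects B for L SNPs. Rank rooms by dᵀBᵀBd/L, lowest first, where d holds the scaled room-minus-source differences.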